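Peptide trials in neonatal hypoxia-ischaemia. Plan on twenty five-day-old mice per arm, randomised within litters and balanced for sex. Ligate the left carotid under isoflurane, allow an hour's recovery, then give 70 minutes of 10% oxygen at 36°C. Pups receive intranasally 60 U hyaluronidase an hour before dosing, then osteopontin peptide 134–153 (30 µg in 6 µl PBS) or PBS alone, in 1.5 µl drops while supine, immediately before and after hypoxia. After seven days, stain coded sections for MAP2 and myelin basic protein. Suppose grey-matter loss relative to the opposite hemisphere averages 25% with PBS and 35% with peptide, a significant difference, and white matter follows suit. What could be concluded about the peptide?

The difference runs towards harm: ten percentage points more grey-matter loss, or 40% more than with PBS, with white matter agreeing. Injury varies widely in this model, but twenty pups per arm, randomisation within litters and coded sections make litter effects or scoring bias poor explanations.

Could the delivery itself be responsible? Putting fluid into the nose of a supine pup just before hypoxia could hinder breathing, and hyaluronidase could affect tissue barriers. However, both arms receive the same enzyme, volume and handling, so these could shift the baseline but would not themselves separate the groups. The peptide solution would have to be physically quite different from PBS. At 5 mg/ml, a twenty-residue peptide is roughly 2 mM, which adds only a few per cent at most to the osmolarity, even with counterions, and should barely alter viscosity. The dosing procedure therefore does not explain the extra damage.

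MAP2 loss at seven days reflects lasting loss of neuronal tissue, and the myelin result shows that the harm extends to white matter, either directly or following the loss of neurons and axons. A dose series with a scrambled peptide would be the natural way to begin asking how it acts.

The conclusion is that intranasal osteopontin 134–153, at this dose and timing, gives no protection and worsens both grey- and white-matter injury after hypoxia-ischaemia in five-day-old mice.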